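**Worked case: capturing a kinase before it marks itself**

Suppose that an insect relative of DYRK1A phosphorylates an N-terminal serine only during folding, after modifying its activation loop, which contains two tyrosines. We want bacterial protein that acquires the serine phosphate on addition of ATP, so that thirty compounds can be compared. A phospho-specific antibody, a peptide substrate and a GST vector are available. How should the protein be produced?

The event to be delayed is the second of a pair. Any general slowing, such as growth in the cold, risks delaying the first as well, and the purified protein may then be unfit to carry out the second.

This is the probable reason why cold-expressed wild-type DYRK1A gains no p-Ser97 with ATP. The insect kinase may behave likewise, although only a test can tell. If it does, chilling alone will give a flat response, easily mistaken for dead enzyme.

For DYRK1A, the solution is to express an activation-loop phosphomimetic, Y319E or Y319D, in E. coli at about 6 °C. Acidic substitutions at nearby Tyr321 cause aggregation, a difference that the general argument could not predict. We therefore make four insect variants, with aspartate or glutamate at each tyrosine, and express them beside wild type at 6 °C and a warmer temperature. We purify the soluble ones cold and incubate them with and without ATP. The preparation to keep should phosphorylate the peptide, begin with little serine phosphate, and clearly gain it.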